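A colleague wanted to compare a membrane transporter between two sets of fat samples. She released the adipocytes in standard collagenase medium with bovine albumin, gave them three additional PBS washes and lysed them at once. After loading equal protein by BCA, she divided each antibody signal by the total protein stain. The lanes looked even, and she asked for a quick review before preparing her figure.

Those washes do not reliably remove albumin, so even lanes may hold unequal amounts of cellular protein. Both the assay and the stain count the residue, making the transporter look scarcer, and antibodies may bind it at 60–65 kDa. Since she lyses immediately, she should repeat the isolation with no albumin in any buffer, including the digestion medium. Cell recovery appears unaffected, though support for that is limited. She can check by preparing one sample both ways, comparing recovery and probing for bovine albumin. Any band that tracks albumin is suspect.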